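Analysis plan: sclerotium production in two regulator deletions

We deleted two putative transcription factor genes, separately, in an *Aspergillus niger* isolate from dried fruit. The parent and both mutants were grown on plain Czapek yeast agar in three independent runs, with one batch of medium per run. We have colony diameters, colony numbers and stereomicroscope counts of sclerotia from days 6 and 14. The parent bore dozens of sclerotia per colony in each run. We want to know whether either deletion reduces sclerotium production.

The existing counts will be analysed as they stand. Ordinary plates mislead when the parent makes essentially no sclerotia, as is true of the common laboratory strain, because a defective mutant then looks normal. That case calls for separate plates of malt extract agar with 1% Triton X-100. Our parent produced sclerotia freely on plain agar in every run, so a loss would be visible and induction is unnecessary.

1. For each plate, we will divide the sclerotia on well-separated colonies by the number of those colonies. We will also report colony density and the fraction of colonies bearing sclerotia.
2. We will compare each mutant with the parent from the same run, treating the run as the independent replicate, and show all three differences alongside their mean.
3. We will use the day 14 counts to distinguish delayed formation from absence.
4. We will examine colony diameters, since poor growth could explain a low count.

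A consistent reduction in a mutant that grows adequately will be reported as reduced sclerotium formation on Czapek yeast agar.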